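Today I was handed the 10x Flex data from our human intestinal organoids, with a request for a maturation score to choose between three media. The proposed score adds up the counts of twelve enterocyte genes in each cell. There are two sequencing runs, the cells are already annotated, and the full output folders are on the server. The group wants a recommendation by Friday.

A summed score gives most weight to whichever genes read highest, and in Flex that partly reflects how many probes work. Probes sharing a target can sit over a hundredfold apart. A marker carried by one could get a third of the weight of an equally abundant marker carried by three.

So I need the raw probe matrix first, limited to real cells. I'll pool the media, take each probe's mean with zeros included, and divide it by the best mean for its gene. I'll drop ratios under 0.2, using one list for both runs. Each cell's gene value becomes its retained counts divided by the number of retained probes. Then I'll normalize and score.

I should check that the dominant probes light up enterocytes and that the discarded ones don't mark a rare subset. Ratios for faint genes won't mean much.

I can't assume this improves accuracy, since that hasn't been established. I'll see whether the same medium wins with cutoffs of 0.1 and 0.3 and with default sums, and report any disagreement.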